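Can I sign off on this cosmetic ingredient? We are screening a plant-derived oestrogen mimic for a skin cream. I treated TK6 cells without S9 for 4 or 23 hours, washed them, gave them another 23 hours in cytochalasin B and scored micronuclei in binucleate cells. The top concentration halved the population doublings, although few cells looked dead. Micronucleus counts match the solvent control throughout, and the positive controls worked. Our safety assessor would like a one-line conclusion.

I would first run a 48-hour exposure, followed by your usual recovery. Poor growth with little death suggests that the ingredient slows the cell cycle. Oestradiol does this, and a day's treatment can miss its micronuclei even at cytotoxic concentrations. The likely, though unproven, reason is that delayed cells need longer to reach mitosis with the compound present. Your recovery period cannot provide that, because the compound has gone.

1. Seed at 100,000 cells/mL and dose the next day.
2. Run exposures of 4, 23 and 48 hours together, each with its own time-matched controls. The shortest still matters, since some substances act most strongly in a brief, high dose.
3. Wash, then add 4.5 µg/mL cytochalasin B for 23 hours. Harvests fall 27, 46 and 71 hours after dosing.
4. Keep densities under one million cells/mL and log any dilutions.
5. Count parallel cultures without cytochalasin B. Doublings are log2(final count/initial count), corrected for dilution, and relative population doubling is 100 × treated doublings/control doublings.
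6. Aim for about 50% at the top of each series. Find that range afresh for 48 hours, as it may be over tenfold lower.
7. Look for a significant, concentration-related rise beyond your historical control limits at acceptable toxicity, preferably in three independent runs.

A rise at 48 hours alone is a positive, reported with its exposure time. Write "negative without metabolic activation" only when all three schedules are valid and negative. Even then, check p21 or cell cycle distribution at the end of treatment. Strong arrest casts doubt on the timing without proving genotoxicity.

Tell your assessor that this exceeds the standard 1.5–2 cell cycles as a precaution. The supporting evidence is limited and concerns oestradiol, so your side-by-side exposures will show whether it matters for this ingredient.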